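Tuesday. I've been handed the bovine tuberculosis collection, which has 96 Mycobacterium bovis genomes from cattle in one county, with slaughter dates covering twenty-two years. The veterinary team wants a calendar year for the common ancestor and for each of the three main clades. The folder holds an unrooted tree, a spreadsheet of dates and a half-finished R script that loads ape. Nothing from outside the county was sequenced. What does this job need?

Related isolates share branches, so their root-to-tip distances aren't independent. If I let rtt pick the root by regression, node.dating could be stuck fitting durations around a wrong one. That route, like TreeTime's, fails diagnostics something like a quarter to a third of the time even with a perfect clock, while fitting root and dates together rarely does.

So I'll convert lengths to substitution counts and use BactDating: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also do. The evidence covers only simple simulated populations, so I'll check my own fit in DiagnoDating.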